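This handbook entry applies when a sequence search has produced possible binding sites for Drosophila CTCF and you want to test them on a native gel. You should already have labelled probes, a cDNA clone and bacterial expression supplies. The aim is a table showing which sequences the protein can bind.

1. Express full-length GST-CTCF in E. coli. Bacteria make it in active form, whereas the tempting shortcut of using just the eleven zinc fingers can lose genuine sites.
2. Verify an intact fusion of about 120 kDa, because breakdown could leave you testing fragments anyway.
3. Include GST alone and unrelated DNA to expose nonspecific shifts.
4. Enter a negative only after a full-length titration shifts a known site and leaves the candidate unmoved, since this shows the protein was active.
5. Retest every fingers-only negative this way, because it is inconclusive.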